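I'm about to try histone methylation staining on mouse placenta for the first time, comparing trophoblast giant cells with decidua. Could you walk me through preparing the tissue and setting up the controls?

I'd start with cryosections at E9.5 to E10.5, when giant cells are easy to find.

1. Keep the decidua attached, bisect, and fix in 4% PFA for two to four hours at 4°C.
2. Sink in 30% sucrose, embed in OCT and cut at 10 µm.
3. Retrieve in citrate, pH 6, at 95°C for 15 minutes, comparing with an untreated section because masking varies between cell types.
4. Permeabilise in 0.5% Triton, block in 5% serum and incubate overnight in primary, starting near 1:500. Rabbit antibodies avoid mouse IgG background.
5. Include no-primary and unstained controls, total H3 for accessibility, and keratin 8 to identify trophoblast.

Giant cells are highly polyploid, so normalise to total H3 or DAPI. Compare both populations within each section at identical settings, using at least three litters.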